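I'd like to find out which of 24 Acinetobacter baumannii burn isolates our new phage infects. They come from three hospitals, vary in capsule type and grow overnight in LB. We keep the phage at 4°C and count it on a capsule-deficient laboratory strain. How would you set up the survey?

Be careful about inferring a process from a sign that takes additional steps, because anything failing those steps looks inactive. Some amino-acid-activating enzymes work yet give no isotope-exchange signal, probably because that assay also makes them run backwards.

Your equivalent would be requiring plaques as proof of replication. On A. baumannii, phages that leave lawns intact, or merely clear them, can still multiply in broth. The reason is unknown, but plates alone can understate your host range.

Spot dilutions first, then passage every isolate lacking discrete plaques. Start triplicate LB cultures with 10^4 PFU/ml, shake at 37°C for three days and transfer 1:100 daily. Include known-host, phage-only and bacteria-only controls. Optical density can miss replication, so titre filtrates on your capsule-deficient strain. With clean controls, counts staying well above carryover identify hosts.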